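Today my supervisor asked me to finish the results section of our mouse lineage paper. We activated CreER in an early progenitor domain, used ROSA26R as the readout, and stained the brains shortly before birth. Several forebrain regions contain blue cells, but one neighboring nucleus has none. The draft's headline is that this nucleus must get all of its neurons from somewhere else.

I should hold that headline until I have checked Cre timing and efficiency, and then tried a neuronal reporter. An unstained nucleus only tells me that this driver, pulse and reporter detected nothing.

The driver comes first, because ROSA26R can label the majority of adult forebrain neurons when Cre is suitable. Was ours active before this nucleus's neurons were born? Tamoxifen marks cells roughly 12 to 48 hours after dosing, so I will try the adjacent days. I will also look for a leftover neomycin cassette and remove it.

Next I will cross the driver to Tau-lox-STOP-lox-mGFP-IRES-nLacZ, keeping a parallel ROSA26R cross because Tau does not show progenitors. I will compare E18.5 brains with dosing and section levels matched. Neurons seen only with Tau would undo our headline, provided that no-tamoxifen controls and Cre in situ hybridization support their origin.

This is worth the breeding because ROSA26R apparently misses some neurons in Fgf8-CreER and Fgf17-CreER lineages even at that age. The observation is qualitative and unexplained, and labs' findings conflict, so I must check our own mice.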